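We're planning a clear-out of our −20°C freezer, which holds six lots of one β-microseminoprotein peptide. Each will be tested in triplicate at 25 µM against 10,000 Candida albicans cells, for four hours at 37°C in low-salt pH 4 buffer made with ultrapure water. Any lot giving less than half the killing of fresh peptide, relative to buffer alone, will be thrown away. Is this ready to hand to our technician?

Look at what a failure would mean. You are basing an irreversible decision on one measurement of activity, taken on material just as it comes out of storage. Such a measurement gives the same answer for a destroyed molecule as for a sound one with an inhibitor attached. Pure water can't be relied on to separate the two, because the inhibitor comes in with the sample.

For this peptide the likely passenger is calcium, which blocks its killing. Stored lots can appear inactive even at pH 4 with no calcium added, probably from binding traces of it. Your rule therefore errs towards throwing away good peptide.

Killing can be recovered with EDTA, so no lot should be condemned without it. For each, add triplicates of peptide premixed with EDTA at 25 µM each. Add one shared set with 25 µM EDTA alone, and fresh peptide with EDTA as the positive control. Calculate killing as 100 × (1 − treated colonies / control colonies), using EDTA alone as the control for every mixture.

Keep lots that pass either way, and label those that need the chelator. Retry failures with 50 µM EDTA and a matching control. Have your technician discard only those that fail repeatedly while the positive control kills and EDTA alone does not.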